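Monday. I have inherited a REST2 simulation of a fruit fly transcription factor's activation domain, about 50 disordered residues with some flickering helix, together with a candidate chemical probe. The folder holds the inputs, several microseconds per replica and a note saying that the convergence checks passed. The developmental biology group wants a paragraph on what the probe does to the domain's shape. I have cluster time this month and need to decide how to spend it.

The cluster time should go to the domain alone. I need an apo run with the same force field, box and temperature ladder, and comparable length.

I could borrow the frames where the probe has drifted away, but those can be around 1 Å more expanded than true apo even in a run that looks converged. That could supply all the compaction I would report. At full equilibrium in a large box the two should agree, but the probe may capture compact shapes and leave a poorly sampled, extended remainder. That explanation is tentative, and my offset could differ in size or sign.

Once both runs are ready, I will take the unscaled replicas and label a frame bound if any probe heavy atom is within about 6 Å of a protein heavy atom. For the radius of gyration, I will report ΔRg = Rg(bound) − Rg(apo), adding blocking errors in quadrature. If it falls within error, I will write "no detectable change in mean size." All frames versus apo will give the net effect at this concentration.

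I will also report unbound versus apo. If that mismatch rivals the bound–unbound gap, the gap is no evidence of compaction. Independent repeats can show whether it persists.

An unchanged mean could still hide more compact helix. So I will compute Sα = Σ(1 − x⁸)/(1 − x¹²) over six-residue windows, with x the RMSD from an ideal helix divided by 0.8 Å, and plot F = −RT ln P(Rg, Sα) for apo and bound. My compact helical state gets an Sα threshold just above the main apo minimum and an Rg threshold around the compact basin. I will compare its populations with errors, then move both thresholds to see whether the answer survives.

Any shift will be one force field's prediction. If the paragraph is due before the apo run finishes, it will describe bound and unbound frames and call the probe's effect undetermined.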